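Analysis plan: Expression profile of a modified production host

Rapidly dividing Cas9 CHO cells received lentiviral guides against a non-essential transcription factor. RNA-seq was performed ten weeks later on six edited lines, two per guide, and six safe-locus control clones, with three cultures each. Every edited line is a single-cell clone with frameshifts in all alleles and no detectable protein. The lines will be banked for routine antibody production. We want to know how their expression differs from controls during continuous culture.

These are fully null clones, and their long-term state is the subject of the study. Late harvesting is a concern when a mixed, dividing pool is used to discover a factor's targets. There, a response on days 3–5 may fade by about day 7 as functional cells expand or knockouts compensate. Findings on this vary, and anyone seeking initial targets should check with an early time course. Here no functional cells are present to take over, and any compensation is part of the host we intend to use. We will therefore analyse the ten-week samples as collected.

1. We will check library quality and sample identity, then filter weakly expressed genes.
2. We will sum counts across each clone's cultures, since the clone is the independent unit.
3. We will compare edited and control clones with a negative binomial model at FDR below 0.05.
4. We will check that effects agree across guides and are not driven by one clone.

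Results will be reported as stable differences between established lines. If few emerge, we will conclude that the adapted host closely resembles the controls.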